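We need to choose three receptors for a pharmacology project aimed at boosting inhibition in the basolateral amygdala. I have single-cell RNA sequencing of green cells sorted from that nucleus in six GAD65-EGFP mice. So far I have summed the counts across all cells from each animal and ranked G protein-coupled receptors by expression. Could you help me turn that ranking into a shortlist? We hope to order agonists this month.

Rebuild the ranking after identifying each cell from its transcripts. In this nucleus, the reporter appears to label a substantial set of principal neurons, on the order of a third of green cells, even though it is interneuron-selective in cortex. A receptor could top your summed list because excitatory cells express it, and its agonist might then do the opposite of what you intend.

First, separate cells expressing Slc17a7 from those expressing Gad1, Gad2 and Slc32a1, holding ambiguous profiles aside. Keep the glutamatergic group as a comparison. Sorting again would not eliminate it, because those neurons make EGFP too.

Next, sum counts by class within each mouse. Shortlist receptors that are consistently high in inhibitory cells and low in excitatory ones, with signaling suited to your aim. See whether the choices hold when ambiguous cells are added.

Finally, measure the percentage of green cells positive for CaMKII or Slc17a7 in sections from a few animals, as the expected share is only a tentative estimate. Tissue and sequencing need not match exactly, but finding almost no excitatory profiles should make you question your labels or sampling before you buy anything.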